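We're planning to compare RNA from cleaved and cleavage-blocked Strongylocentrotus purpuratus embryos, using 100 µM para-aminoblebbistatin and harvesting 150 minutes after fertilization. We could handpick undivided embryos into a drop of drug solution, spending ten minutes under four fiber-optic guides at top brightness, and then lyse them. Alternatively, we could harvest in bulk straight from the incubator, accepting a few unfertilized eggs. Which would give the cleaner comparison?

Handpicking certifies each specimen at the moment you choose it, but leaves it under the lamps until you finish. Whenever a condition depends on continued drug action, a brightly lit selection step risks changing the property being selected, because light and its heat can affect both compounds and cells.

Your earliest picks would get nearly ten minutes of exposure and could be dividing at lysis. The two groups would then be more alike than their labels suggest, and the lysate would give you no obvious warning. You might wrongly decide that blocking cleavage makes no difference.

Take the bulk harvest. Para-aminoblebbistatin is known as photostable, but 5–7 minutes of that illumination can restart constriction, sometimes through to full division, even in drug solution. It appears to be inactivated, although this hasn't been shown directly.

Split one well-fertilized batch, so that unfertilized eggs contribute equally to both groups, and keep both cultures wrapped in foil at 10–15°C. Just before harvest, check 200–300 µL of the treated culture briefly in weak transmitted light, record the undivided fraction, and discard that sample. Pellet and lyse the unexposed embryos under dim light.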